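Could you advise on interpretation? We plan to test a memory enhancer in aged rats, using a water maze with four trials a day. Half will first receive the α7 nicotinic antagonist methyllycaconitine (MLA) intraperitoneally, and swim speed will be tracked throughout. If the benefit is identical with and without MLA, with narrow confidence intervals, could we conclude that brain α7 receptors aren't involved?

Your inference assumes that something delivered outside a well-sealed tissue gets inside. If it doesn't, an important target looks just like an absent one. Intact plant hairs can appear to lack pectin after brief staining, probably because the dye hasn't yet soaked through their walls.

For you the seal is the blood–brain barrier, and the danger is ruling out receptors that were never blocked. In mice, MLA may occupy only about 16% of brain α7 receptors at 10 mg/kg. Other labs do see blockade, so in your rats I can only suspect a shortfall.

Report such a result as inconclusive, however narrow the intervals. To go further, measure brain occupancy in about four aged rats per dose, using your route and schedule, and select a blocker that approaches saturation. Try NS-6740, which can reach about 98% in mice at 10 mg/kg subcutaneously. A surviving benefit counts against α7 once occupancy is verified and the same treatment blocks a known α7 agonist.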